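A hasty reader might blame poor gene silencing in gourd seedlings on too few of the bacteria that deliver the silencing instructions. Yet seeds soaked in a dense suspension respond far less often than those in a fairly dilute one, possibly because overload stresses them.

Similarly, yeast can be engineered to destroy a chosen protein using a receptor that links it to the disposal machinery. Very abundant receptor can leave more protein behind, possibly by occupying the two partners separately. In both cases, the strongest treatment underperforms a moderate one.

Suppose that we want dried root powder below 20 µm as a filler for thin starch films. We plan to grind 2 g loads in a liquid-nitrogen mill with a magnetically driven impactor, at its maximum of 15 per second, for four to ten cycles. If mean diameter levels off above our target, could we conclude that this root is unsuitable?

Every run uses the strongest setting. When performance peaks partway up a scale, testing only the top understates what is possible. Impactor rate corresponds to bacterial density or receptor supply, so we could reject a usable filler, although the resemblance implies no common mechanism.

Dried root can come out twice as coarse at 15 per second as at 10, and extra cycles do not close the gap. Possibly the field reverses before the impactor finishes its stroke. Compare 8, 10, 12 and 15 per second with equal loads and four 3-minute cycles, measuring size by laser diffraction. Then vary duration at the best rate, and judge the root by that powder.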